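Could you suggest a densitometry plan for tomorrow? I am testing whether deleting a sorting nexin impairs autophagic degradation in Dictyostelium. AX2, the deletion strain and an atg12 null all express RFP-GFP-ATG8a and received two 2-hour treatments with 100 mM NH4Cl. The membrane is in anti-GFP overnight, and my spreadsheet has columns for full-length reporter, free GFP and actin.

Measure the band near 54 kDa as your cleavage product. Under these conditions, RFP-GFP can survive in one piece without any detectable free GFP, so your planned column could read zero throughout and mask a defect.

After subtracting background, divide the 54 kDa signal by the sum of the 54 and 70 kDa signals, and compare strains. Because constructs can differ, verify that the product also binds anti-RFP and is reduced in the atg12 null. Count 27 kDa GFP toward product and total only if it is present and autophagy-dependent.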